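We call a marker specific after examining only some of the cells that might carry it. Take O4, used to recognise myelin-forming oligodendrocytes. When you reprogram stromal cells from rat fat, the factor Sox10 alone turns O4 on in cells that haven't fully converted, and you overcount your successes.

Or take a zebrafish reporter for pacemaker cells. It also marks the heart's outer layer, whose cells build up in a particular double mutant, suggesting abundant pacemaker tissue where it is absent. Both times, new circumstances supply unexpected bearers of the label.

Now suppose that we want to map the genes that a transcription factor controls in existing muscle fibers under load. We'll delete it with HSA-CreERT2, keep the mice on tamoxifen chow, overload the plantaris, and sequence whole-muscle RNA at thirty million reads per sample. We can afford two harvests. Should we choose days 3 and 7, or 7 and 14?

Ask first which cells bear our label on those days. Overload wakes satellite cells, and their progeny turn on the HSA promoter. Like the O4-positive cells, they display the target cell's marker while unfinished, and like the heart's covering cells, they become numerous. Tamoxifen appears to delete the gene in them, probably before fusion. Either schedule could therefore put progenitor responses on our list of fiber targets.

The driver earns its reputation for specificity only while satellite cells are quiescent, and a second stain cannot undo a deletion. So replace the chow with five daily doses ending two weeks before surgery. Other laboratories' results are mixed, so take days 3 and 7, when you can also test sorted myogenic cells, including differentiating ones, for recombination. At both harvests, save sections for in situ hybridization, and measure whatever expression fusion has restored.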